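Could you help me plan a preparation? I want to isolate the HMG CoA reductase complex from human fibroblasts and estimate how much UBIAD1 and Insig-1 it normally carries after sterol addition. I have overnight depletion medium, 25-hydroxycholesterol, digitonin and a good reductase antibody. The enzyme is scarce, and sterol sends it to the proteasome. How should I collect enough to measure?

You want the normal composition of something short-lived, which makes it tempting to hold it in place with an additive. But whatever acts on a working assembly inside a cell may remodel it, in your controls as well. Yeast researchers meet this when a tagged fragment, introduced just to follow prion aggregates, hides a mutation's effect on their size, possibly by drawing in chaperones.

Your temptation will be MG-132. It does save reductase, and it brings down more Insig-1, but it brings down less UBIAD1. The evidence is thin and gives no correction factor. Your preparation would look improved while understating UBIAD1's share.

I would therefore use no proteasome inhibitor, and get the yield from more cells. Deplete for 16 hours, add 1 µg/ml 25-hydroxycholesterol for 45 minutes at 37°C, and lyse cold in 1% digitonin with ordinary protease inhibitors. Leave out geranylgeraniol and extra mevalonate, since plentiful isoprenoids work against UBIAD1 binding. Express each partner relative to the reductase recovered, and confirm that both exceed their levels in a vehicle control.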